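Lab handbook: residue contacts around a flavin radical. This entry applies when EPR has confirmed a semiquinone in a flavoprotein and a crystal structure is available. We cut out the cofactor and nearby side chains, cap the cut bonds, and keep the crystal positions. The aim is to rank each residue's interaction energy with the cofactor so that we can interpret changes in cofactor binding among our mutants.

The cofactor has an unpaired electron, so its reference energy and dispersion can come from different determinants.

1. Calculate each counterpoise-corrected contact energy with unrestricted Hartree–Fock (UHF). Within HFLD (Hartree–Fock plus London dispersion), it generally equals or betters restricted references, whatever MP2 comparisons suggest.
2. Add HFLD dispersion from quasi-restricted orbitals, because this term alone requires them. Leave their reference energy out.
3. Check ⟨S²⟩ for the flavin and every pair, because strong contamination can erase UHF's advantage. Only an excess of around 0.2 or more, a rough guide, warrants comparing restricted totals against DLPNO-CCSD(T).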